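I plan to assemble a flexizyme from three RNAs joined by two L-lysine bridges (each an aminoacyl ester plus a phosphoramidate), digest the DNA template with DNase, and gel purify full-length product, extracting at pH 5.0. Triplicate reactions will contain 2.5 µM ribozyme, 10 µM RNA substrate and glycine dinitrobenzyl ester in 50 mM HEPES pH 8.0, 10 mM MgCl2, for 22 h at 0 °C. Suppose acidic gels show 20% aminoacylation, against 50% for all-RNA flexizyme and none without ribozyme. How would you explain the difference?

With no product in the ribozyme-free control, the acylation is catalytic in both cases. The chimera makes 2 µM product, or about 0.8 per ribozyme, while the all-RNA version makes 5 µM, or about two per ribozyme.

The first thing to weigh is whether the ester bridges survive 22 hours at pH 8. If the intact chimera were fully active and product accumulated roughly linearly, breakage would have to leave only about 40% of it working on average. That requires a ribozyme half-life of roughly 7 hours, or 14 hours per bridge. Aminoacyl esters are labile largely because their protonated alpha-amino group activates the carbonyl. In your bridges that nitrogen is tied up in a phosphoramidate, which stabilises the ester considerably, and working on ice slows hydrolysis further. I would expect half-lives of many days, and you start with full-length material extracted under protective, mildly acidic conditions. Hydrolysis is therefore too slow to account for the gap.

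The bridges do, however, add backbone atoms and a positively charged side chain at each junction. In such a compact ribozyme, that can readily alter folding, substrate positioning or turnover, although an endpoint yield cannot distinguish among these.

I would conclude that the lysine-bridged flexizyme is a functional but less effective catalyst, giving about 40% of the all-RNA yield under these conditions, most likely because the bridges perturb its active structure.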